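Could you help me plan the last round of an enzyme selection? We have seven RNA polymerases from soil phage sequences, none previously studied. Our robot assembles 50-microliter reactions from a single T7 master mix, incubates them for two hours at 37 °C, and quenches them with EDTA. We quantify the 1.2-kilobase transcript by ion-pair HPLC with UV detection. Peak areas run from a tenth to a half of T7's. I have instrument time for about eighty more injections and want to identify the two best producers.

Spend the first injections on reaction pH, and make sure 6.5 is among the values. HPLC measures the RNA that was made, but your single master mix determines how much each enzyme could make. Certain phage polymerases work best in a tight band around 6.5, with apparent output some two- to sixfold above that in T7 buffer. A series of 7, 8 and 9 would largely miss this.

1. Confirm that each template contains the whole promoter, defined by the motif shared upstream of several genes in that genome. One fixed stretch before the capsid gene is unreliable.
2. Have the robot run the seven candidates and T7 at pH 6.5 and 7.5 in duplicate, which takes 32 injections. Single reactions at 6.0 and 8.0 take another 16. Stay at 37 °C unless the soil came from somewhere cold.
3. Build the acidic mixes on 40 mM MES and those at 7.0–8.0 on HEPES. Acidified Tris will not hold its pH. Take meter readings at 37 °C after adding NTPs and magnesium, and include a two-buffer control at one pH.
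4. Give low producers you might eliminate the missing half-unit points between 6 and 9, continuing outward if yield is still climbing. Leave promoter variants, temperature and magnesium until afterward.
5. Rank by each enzyme's largest blank-corrected area over T7's largest. If you move overflow samples to an aptamer assay, dilute them into a common neutral dye buffer first.
6. Purify the finalists' transcripts and examine them by denaturing electrophoresis, since shortened RNA can coelute with the main peak. Select on total mass × full-length fraction. Where double-stranded RNA is a concern, assay it against T7 run at the corresponding pH.

The support for acidic peaks is limited and comes mostly from fluorescence, so let your chromatograms decide whether any of these enzymes has one.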